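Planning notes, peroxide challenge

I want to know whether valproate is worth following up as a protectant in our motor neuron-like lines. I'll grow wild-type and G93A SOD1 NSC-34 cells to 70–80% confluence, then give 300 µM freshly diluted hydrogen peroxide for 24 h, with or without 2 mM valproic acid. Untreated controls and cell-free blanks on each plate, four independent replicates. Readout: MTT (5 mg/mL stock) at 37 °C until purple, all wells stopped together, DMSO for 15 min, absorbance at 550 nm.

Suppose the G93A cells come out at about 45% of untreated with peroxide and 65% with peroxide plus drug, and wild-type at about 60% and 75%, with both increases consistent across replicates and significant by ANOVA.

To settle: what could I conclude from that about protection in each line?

MTT reports the total reducing activity in a well, which is the number of living cells multiplied by the activity of each. If valproate saved no cells, it would have to raise the signal some other way. It is not a reductant or an effective peroxide scavenger, so direct chemistry is an unlikely source.

The more credible alternative is that 2 mM valproate, which inhibits histone deacetylases, changes growth or metabolism by itself. To explain your numbers without any rescue, it would need to raise the signal by about 44% in G93A cells and 25% in wild-type within 24 hours. Extra proliferation is implausible, since the cultures start near confluence and valproate tends to slow division. Any toxicity would hide protection. Some increase in reduction per cell is possible, but one large enough to explain the whole effect is less likely than better survival.

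You could also overread the difference between lines. The gains are 20 and 15 percentage points, but G93A cells have more to recover. Valproate restores 20 of 55 lost points in the mutant and 15 of 40 in wild-type, or about 36% and 38%.

You could reasonably conclude that valproate partly protects both lines against peroxide-induced loss of viability, as measured by MTT, recovering a little over a third of the loss in each, with no evidence of a mutant-specific benefit. That is worth following up. In that follow-up, valproate-only wells and a live/dead count would establish how much of the gain is cell survival.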